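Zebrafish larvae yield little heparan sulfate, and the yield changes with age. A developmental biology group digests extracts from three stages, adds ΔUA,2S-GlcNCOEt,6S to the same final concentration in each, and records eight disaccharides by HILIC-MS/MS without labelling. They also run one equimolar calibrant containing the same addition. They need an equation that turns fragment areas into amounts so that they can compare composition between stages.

Let an injection hold x pmol of analyte and q pmol of internal standard. The standard gives area cq. The analyte's summed fragment area is ax + dq, where a and c are response factors and d describes background supplied by the standard. Dividing gives

R = ax/(cq) + d/c.

Simple proportion assumes that d is zero. This is least safe for ΔUA,2S-GlcNAc,6S, the analyte most like the standard. Background outweighs real signal below x = dq/a, so this disaccharide can reach its floor before the delicate trisulfated one and appear enriched in whichever stage yields least.

A vial containing only internal standard has x = 0 and measures R_blank = d/c. Subtracting it and dividing by the corrected calibrant cancels the unknowns:

x = calibrant amount × (R_sample − R_blank)/(R_calibrant − R_blank).

No dependable general value of d exists, so run these blanks in replicate before the calibrant, and repeat for each lot. Vary q to confirm that the raw background area follows it, then keep q as small as precision permits.

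The estimate is semi-quantitative and requires a calibrant far above background. Subtraction leaves the blank's scatter behind, so larval signals within that scatter count as not detected.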